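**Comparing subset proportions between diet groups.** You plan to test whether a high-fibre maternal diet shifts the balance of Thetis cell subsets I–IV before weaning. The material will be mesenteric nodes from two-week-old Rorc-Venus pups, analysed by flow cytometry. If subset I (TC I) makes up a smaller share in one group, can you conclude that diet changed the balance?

**Problem:** Venus-first gating normally omits about 40–50% of TC I in these nodes, so altered expression could mimic an altered balance. RORγt-Cre tracing misses most omitted cells too.

**Fix:** Gate live singlets, preferably CD45-positive. Exclude Siglec-F-high events and those positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C. Count MHC class II-high, NCAM1-positive cells as TC I, whatever their Venus signal, noting the positive and negative fractions. Retain Venus gating for subsets II–IV, which are nearly all positive. Recalculate the proportions with total TC I before comparing diets.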